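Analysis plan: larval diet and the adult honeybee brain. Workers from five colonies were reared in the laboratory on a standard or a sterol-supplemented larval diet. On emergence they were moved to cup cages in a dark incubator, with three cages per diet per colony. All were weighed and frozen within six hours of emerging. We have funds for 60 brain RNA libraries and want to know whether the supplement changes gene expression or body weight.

We will draw two bees at random from each cage and compare the diets directly.

Had the workers stayed caged for a week or so, selection would need another step. By then some typically become forager-like while others remain nurse-like, and an uneven mix can create or conceal differences in weight and brain expression. Such bees should be classified by their cuticular hydrocarbons before brains are chosen. Ours were frozen within six hours of emergence, before that division develops. Hydrocarbon profiling and reference nurses and foragers are therefore unnecessary.

The analysis will proceed as follows.

1. We will balance diets and colonies across dissection days and library batches.
2. We will remove genes with very low counts and normalize for library size.
3. We will fit expression ~ diet + batch, with cage nested in colony as random effects, and control the false discovery rate at 5%.
4. We will model the weights of all bees against diet with the same random effects, reporting the difference and its confidence interval.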